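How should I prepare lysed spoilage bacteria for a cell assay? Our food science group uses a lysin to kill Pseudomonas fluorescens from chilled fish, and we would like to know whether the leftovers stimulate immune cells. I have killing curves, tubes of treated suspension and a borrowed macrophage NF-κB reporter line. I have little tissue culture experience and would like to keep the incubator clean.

Let the lysin do the sterilizing, and assay the suspension unfiltered. The usual 0.22 µm filter can make active lysate look inert, possibly by catching debris that the enzyme has stuck together. Before dosing cells, spread 100 µL on agar with residual lysin neutralized, and allow ample time at your strain's growth temperature. Accept only batches without colonies, increasing the treatment as needed. The evidence is slim and may not extend to your species, so test a filtered portion side by side. If its signal is weaker, rely on the unfiltered one.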